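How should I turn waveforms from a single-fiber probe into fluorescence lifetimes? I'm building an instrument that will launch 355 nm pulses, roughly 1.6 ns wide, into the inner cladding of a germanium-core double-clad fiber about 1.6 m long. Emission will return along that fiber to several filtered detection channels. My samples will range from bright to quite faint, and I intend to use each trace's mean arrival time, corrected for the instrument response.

Light from your sample has to make a round trip through the probe, which takes about 10 ns per meter of fiber, or 16 ns for yours. In Nufern SM-9/105/125-20A, excited as you describe, the fiber's own fluorescence reaches the detector about that much earlier. Filters cannot separate the two where their spectra overlap, but timing can.

Averaging over the entire trace counts that early light as sample emission. It raises the intensity and lowers the lifetime: a tenth of the signal arriving 16 ns early takes 1.6 ns off the answer. Faint samples suffer most. Here is how to avoid that.

1. Put the finished probe in saline and save raw waveforms from every channel at working power. Repeat with your faintest realistic sample. Another fiber or detector may not give the same clean gap.
2. Overlay the traces. The blank must not saturate the detector, and it must be back at baseline before the sample pulse begins.
3. If they run together, try a longer fiber and check again. If overlap persists, subtract the blank.
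4. If they are separate, open a time gate in the valley between them. Keep the sample's complete rise and decay, since clipping either shifts its mean.
5. Calculate the mean arrival time inside the gate as Σ[t × I(t)]/ΣI(t), where I(t) is the signal above baseline. Take intensity from the same window.
6. Subtract the mean arrival time of the instrument response to obtain the lifetime. That reference must include the journey to the tip and back, or you will count travel time as lifetime.

With the early light excluded, lifetimes hold steady as brightness varies. Once your overlay shows a clear gap in each channel, keep the fiber and analyze only the later pulse.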